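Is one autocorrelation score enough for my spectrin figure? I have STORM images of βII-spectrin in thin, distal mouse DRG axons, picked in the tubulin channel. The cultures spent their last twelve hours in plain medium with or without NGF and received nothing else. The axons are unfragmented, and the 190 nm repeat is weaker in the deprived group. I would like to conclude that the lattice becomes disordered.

Yes, that reading is sound. A periodicity score becomes misleading when stretches of axon lose spectrin altogether, as happens with 10 µM jasplakinolide or later during fragmentation. Your cultures received no drug, and twelve hours without NGF disorders spectrin while leaving its coverage unchanged.

Carry on with the standard calculation. Autocorrelate adjacent 1,900 nm segments, average the curves within each axon, and take the peak near 190 nm minus the trough near 95 nm. A lower amplitude in your deprived distal axons indicates loss of order.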